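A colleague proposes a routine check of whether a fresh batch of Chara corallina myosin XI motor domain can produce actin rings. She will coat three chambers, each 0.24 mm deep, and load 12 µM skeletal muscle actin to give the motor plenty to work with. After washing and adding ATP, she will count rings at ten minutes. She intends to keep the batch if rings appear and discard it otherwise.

The actin loading needs to change, because this plan could discard a good batch. Extra actin favours streams and makes rings both later and rarer. A ten-minute count suits a surface with about 15 filaments/µm². At three times that density, expect fewer rings after about twenty minutes, and at five times, expect mostly streams with scattered rings after half an hour. Her proposed concentration is five times the recommended loading, so even a healthy motor may show no rings when she looks.

The check should run as follows.

1. Using dilute actin, increase the myosin loading until single-filament curvature reaches a plateau. This should be near 0.54 µM in her chambers, although it depends on the preparation. Use the same loading in all three, since more myosin gives smaller rings.

2. Load 2.4 µM filamentous actin with a known, small fraction of labelled filaments, and let it bind without ATP. Leave out methylcellulose, which destabilises rings at 0.5% or above.

3. Wash with ATP-free buffer. Binding and washing before ATP is a workable order, though it has not been shown to be better for making rings.

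4. Count labelled filaments, then divide by the area and by the labelled fraction. The result should be near 15 filaments/µm².

5. Add ATP and film for 15–20 minutes, keeping the light low to avoid bleaching.

6. Score rings after ten minutes, because some of those that appear in the first few minutes dissolve. Mature rings hold their position and turn in the direction in which single filaments curve.

7. Repeat any persistently streaming chamber with less actin. More actin is appropriate only if the filaments are too sparse to interact.

The plan can go ahead with 2.4 µM actin in place of 12 µM, and she should not discard the batch on the evidence of a crowded, streaming chamber.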